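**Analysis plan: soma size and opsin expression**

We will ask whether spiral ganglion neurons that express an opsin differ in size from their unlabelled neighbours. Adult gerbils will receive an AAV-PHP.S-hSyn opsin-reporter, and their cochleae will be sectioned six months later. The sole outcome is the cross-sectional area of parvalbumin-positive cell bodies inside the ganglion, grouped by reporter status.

Vectors of this design can also label gerbil inner hair cells, so any claim of exclusively neuronal expression would call for total and labelled counts of those cells. Our outcome is confined to ganglion cell bodies, where no hair cell can be sampled, and needs no such addition.

An observer blind to reporter signal will outline somata at their widest plane. We will then classify them by reporter intensity and compare mean labelled and unlabelled areas in a paired analysis, with the animal as the unit.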